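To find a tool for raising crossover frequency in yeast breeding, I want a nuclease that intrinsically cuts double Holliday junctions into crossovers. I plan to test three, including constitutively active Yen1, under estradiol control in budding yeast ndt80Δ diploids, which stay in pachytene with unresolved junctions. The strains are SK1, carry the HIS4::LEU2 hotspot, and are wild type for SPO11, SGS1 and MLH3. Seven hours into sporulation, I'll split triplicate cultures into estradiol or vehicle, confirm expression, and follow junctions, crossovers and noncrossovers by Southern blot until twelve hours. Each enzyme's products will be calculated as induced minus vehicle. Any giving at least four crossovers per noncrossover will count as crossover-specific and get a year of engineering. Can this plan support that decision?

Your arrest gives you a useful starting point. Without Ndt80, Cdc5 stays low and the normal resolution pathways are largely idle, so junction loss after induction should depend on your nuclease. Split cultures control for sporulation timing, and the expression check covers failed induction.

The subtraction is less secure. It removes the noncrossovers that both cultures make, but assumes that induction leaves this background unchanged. That is safe if the background is complete before you add estradiol, so what matters is whether recombination is still starting in your arrested cells. You have left Spo11 and Sgs1 working. Any late breaks would feed noncrossovers into the vehicle culture, whereas in the induced half your nuclease could seize the same intermediates first. You would then subtract noncrossovers that this half never made by the usual route. If cutting yields five of each product and forestalls four such noncrossovers, you report five to one for an unbiased enzyme, in every replicate.

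You couldn't predict the scale of this from the genotype; it had to be measured, and the evidence so far is limited. Breaks do keep coming during this arrest, and they can make Yen1 seem to produce nearly pure crossovers when its output from accumulated junctions is about even, probably through the diversion just described.

So don't commit the year on this design. Put Rec104 under anchor-away control, let junctions build up until seven hours, and add 1 µg/mL rapamycin to stop further breaks. Check in a rapamycin-only pilot that both product bands stop growing, allowing about an hour. Induce at that plateau, and advance an enzyme only if its subsequent gains reach four crossovers per noncrossover.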